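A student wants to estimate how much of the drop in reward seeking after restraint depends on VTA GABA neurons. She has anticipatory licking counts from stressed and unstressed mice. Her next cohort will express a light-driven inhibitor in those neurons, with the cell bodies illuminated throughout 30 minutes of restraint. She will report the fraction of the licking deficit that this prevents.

Consider what produces that fraction. Light drives a pump, the cell and circuit respond, and the firing that remains influences later licking. Define remaining activity as R(t) = 100 × light-on rate / light-off rate, both measured under restraint.

Suppose, for simplicity, that the deficit accumulates with firing. Rescue then scales with the session mean of 1 − R(t)/100. Suppression of depth d lasting τ minutes gives d × τ/30. Even perfect silence for one minute therefore removes only a thirtieth of the activity, making essential neurons look irrelevant.

Duration dominates, and neither brief pulses nor photocurrents from other preparations measure it. She should choose eNpHR3.0, which at about 10 mW of 532 or 561 nm light can suppress these cells for half an hour. Despite its large currents, eArch3.0 can wane within a minute.

Support for this choice is limited and differs among labs, so she should measure R(t) in optrode pilots, binning by seconds initially and by minutes after the first. Late values should stay about as low as early ones. Because licking is tested afterward, she should also look for rebound. Any residual firing means that rescue may understate the neurons' contribution.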